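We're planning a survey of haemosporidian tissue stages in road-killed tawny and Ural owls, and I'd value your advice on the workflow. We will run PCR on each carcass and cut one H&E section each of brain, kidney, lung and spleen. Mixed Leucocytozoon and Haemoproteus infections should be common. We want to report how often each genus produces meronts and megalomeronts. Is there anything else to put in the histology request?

Yes, ask for numbered spare sections on either side of each H&E, and keep the blocks. One slide won't reliably stage a thick-walled structure with no central body, the enlarged host cell nucleus. It may be a megalomeront cut off-center, but it can also be apparent Leucocytozoon meronts inside a vessel whose wall mimics a capsule. Counting those as megalomeronts would inflate your figure.

The evidence is slim, amounting to lSTAL5 in very few tawny owls, with mostly morphological support in brain and one actin-stained cluster in kidney. Your Ural owls and other lineages might do the same or might not, so give them the same workup.

First, in mixed infections, hybridize separate sections with genus-specific probes. Haemoproteus megalomeronts have a thick wall and no central body anyway. Accept the genus when positive controls label and the structure reacts with one probe, remembering that this doesn't stage it.

Second, request smooth muscle actin on an adjacent section, using clone 1A4 diluted 1:500 after retrieval for 20 minutes at 97 °C in citrate at pH 6.0. Ordinary vessels must label. Assess the structure's wall and the layers encircling it, and don't credit it with a neighboring capillary's signal.

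Third, inspect it for a cellular lining, erythrocytes in the lumen and vascular branches. You want these to agree with the stain, since a burst megalomeront can contain blood and actin isn't a proven way to exclude a true one.

Fourth, search additional H&E levels for the central body.

For Leucocytozoon, count a megalomeront when that body lies within one enlarged host cell. When it is absent, and actin-positive cells in or around the wall accompany a lining, blood or branches, record an intravascular cluster consistent with meronts. Describe everything else as stage undetermined, and report the three totals separately.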